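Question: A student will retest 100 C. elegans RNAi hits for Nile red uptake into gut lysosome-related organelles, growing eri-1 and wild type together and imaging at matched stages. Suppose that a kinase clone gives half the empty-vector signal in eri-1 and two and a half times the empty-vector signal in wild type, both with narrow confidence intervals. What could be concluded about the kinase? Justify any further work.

Model answer: The same treatment is being applied to two systems that differ in susceptibility, with an outcome that can increase or decrease. If susceptibility merely multiplied the effect, signs would disagree only by chance, close to zero. But it may also determine which parts of a system are affected, and whether they are impaired or disabled, so large opposite responses are possible.

Here the log2 effects are −1 in eri-1 and about +1.3 in wild type, both well clear of zero. Enhanced RNAi might expose an opposing role in neurons, or severe kinase depletion might act differently from partial depletion. Trusting eri-1 alone would label the kinase a promoter of uptake, while calling the retest a failure would lose a strong phenotype.

The clone should be classed as reversed, with its cause and the gene's normal role undecided. An enhanced strain does not simply exaggerate wild type, and a few such hits should be predicted among the many that weaken.

The student should confirm the result independently, to exclude a batch effect, and examine the worms for arrest, small size or gut damage. The RNAi bacteria should then be diluted with empty-vector bacteria and fed to eri-1. A rise in signal would make depth the likely cause. Without one, gut-restricted and neuronal knockdown should be compared, bearing in mind that eri-1 physiology could itself contribute. A mutant allele or tissue-specific rescue is needed before naming the kinase a positive or negative regulator.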